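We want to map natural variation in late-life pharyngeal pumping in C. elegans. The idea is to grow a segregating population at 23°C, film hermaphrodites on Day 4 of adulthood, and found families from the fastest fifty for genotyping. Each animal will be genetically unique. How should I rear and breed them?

Your measurement identifies the valuable individuals only when their breeding days are nearly over. In any design like that, those that leave too few young drop out, however well they score. Recovery has to be planned before you know which ones you want.

By Day 4, self-sperm are largely gone. Selfing would lose many of your fifty families, and even mating alone may give fewer offspring than you could have had, weakening the map.

Combine males with a short FUdR treatment. Although the drug is normally used to prevent progeny, an early pulse can increase the number that aged, mated hermaphrodites produce. This is unexplained and not widely tested, so try your background with and without both drug and males first. Put the whole population on 25 µM FUdR 48 hours after egg preparation, and wash it onto seeded, drug-free plates at 72 hours. Film at 144 hours, then give each chosen animal several Day 1 males of one reference strain.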